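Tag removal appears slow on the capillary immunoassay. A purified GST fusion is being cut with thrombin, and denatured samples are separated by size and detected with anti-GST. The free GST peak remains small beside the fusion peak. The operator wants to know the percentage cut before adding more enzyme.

Both peak areas come from antibody binding, but to different molecules. Their signals per molecule may differ despite the shared epitope. Evidence for this is limited and comes from blots, so check your instrument. Run the same digest on a Coomassie gel, keeping both measurements linear. Divide the stained fusion and GST intensities by their calculated masses, then compute GST/(GST + fusion). If the capillary fraction agrees, keep using it. Otherwise, divide each peak area by its stain-derived amount to obtain a response factor, and divide future areas by their respective factors.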